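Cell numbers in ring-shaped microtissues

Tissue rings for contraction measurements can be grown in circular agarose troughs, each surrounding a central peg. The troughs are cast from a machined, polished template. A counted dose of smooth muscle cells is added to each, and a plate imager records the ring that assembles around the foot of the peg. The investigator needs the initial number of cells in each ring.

Inspect the full height of both trough and peg before equating the dose with the ring's cell content. Releasing a template, however well polished, can leave flaws that physically trap cells on otherwise non-adhesive agarose. Between a tenth and a half may be retained, largely for days, while a complete ring forms below. These proportions are tentative, especially for troughs, so measure them. Collect top-to-bottom image stacks of several troughs per casting at a set time, and subtract cells outside the ring from cells delivered. Unless the walls prove clear, the dose is only an upper bound.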